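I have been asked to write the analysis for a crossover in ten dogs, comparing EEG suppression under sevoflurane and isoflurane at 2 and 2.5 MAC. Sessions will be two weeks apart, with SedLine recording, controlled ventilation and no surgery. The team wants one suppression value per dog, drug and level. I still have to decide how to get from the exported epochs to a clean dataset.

Carryover is the standard objection to a crossover, but two weeks is ample for these agents to clear. My difficulty is that I must separate good data from bad when the effect of interest is a loss of signal. A built-in quality flag may confuse that loss with a failed measurement. If it does so more in one group than another, an identical cleaning rule biases the groups unequally.

The tempting rule here is a ceiling on artifact percentage. But SedLine sometimes flags heavily suppressed canine EEG when nothing is moving, and apparently not equally across drugs. At peak suppression, average artifact lies well above the awake value with sevoflurane and below it with isoflurane. I couldn't have reasoned my way to that, since the difference is unexplained and the evidence slim. If it holds for us, a ceiling would strip more deep epochs from sevoflurane and exaggerate any lead that isoflurane has in suppression.

So no epoch will be dropped on artifact percentage alone, and I won't read low artifact under isoflurane as lighter anesthesia. I'll request raw EEG, suppression ratio and muscle activity with the artifact export, plus an impedance log. Within each dog, I'll plot artifact against suppression and muscle activity, then inspect the flagged stretches. Those that are nearly flat, with little muscle activity and acceptable impedance, stay in. I'll check the monitor's ratio against 100 × suppressed time / total time from the trace, tabulate losses by drug and level, and run the comparison with and without exclusion.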